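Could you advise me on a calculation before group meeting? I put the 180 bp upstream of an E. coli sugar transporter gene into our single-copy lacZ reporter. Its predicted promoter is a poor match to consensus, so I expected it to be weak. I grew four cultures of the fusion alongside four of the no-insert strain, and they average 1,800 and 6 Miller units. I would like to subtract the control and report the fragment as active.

A reporter's background can change when DNA is inserted, because the insert may block read-through or alter the transcript's stability or translation. This matters when a fusion reads within a few-fold of the no-insert strain. A drop in background can then hide a weak promoter completely, and the proper baseline is the same fragment with its −10 elements inactivated by point mutations.

Your fusion reads 300 times its control, so your plan is sound. Even if the true background were zero, or double what you measured, the answer would move by less than half a percent. The poor consensus match does not change that.

1. Subtract the control mean from the fusion mean, which gives 1,794, or about 1,800 Miller units.
2. Find each group's standard error by dividing its standard deviation by two, the square root of your four cultures.
3. Square those errors, add them, and take the square root to get the error of the difference.

Report the fragment as active in this medium. You need no further constructs for that conclusion.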